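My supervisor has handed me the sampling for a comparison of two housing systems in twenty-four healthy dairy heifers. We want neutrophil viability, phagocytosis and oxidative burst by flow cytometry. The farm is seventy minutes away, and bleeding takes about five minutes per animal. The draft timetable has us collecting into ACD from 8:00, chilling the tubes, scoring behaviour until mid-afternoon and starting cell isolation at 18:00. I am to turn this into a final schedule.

The first tube would wait ten hours, and that is what I must change. Cold and ACD will not stop neutrophil apoptosis. Many preparations would miss 80% viability by six hours, and I would be comparing storage-damaged cells with weakened bursts.

Isolation has to begin by 11:00, three hours after the first bleed. From 180 minutes I subtract 70 for driving, 20 for packing and handover, and 30 as a margin. That leaves 60 minutes, enough for twelve heifers. I will book two mornings, each with six animals per housing system in alternating order, at the same time relative to feeding. Since we must stay for behaviour scoring, I need a courier and someone waiting at the bench.

I will log each tube's delay, because phagocytosis can shift even inside the window. Viability will be the fraction of all marker-identified neutrophils negative for both annexin V and propidium iodide.

The three-hour limit has thin evidence behind it, so I will first process paired tubes immediately and at our longest delay, and count how many preparations pass.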